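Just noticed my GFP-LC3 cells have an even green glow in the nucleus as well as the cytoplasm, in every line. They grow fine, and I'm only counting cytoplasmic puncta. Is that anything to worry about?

No, that's normal. Unlipidated GFP-LC3 is small enough to pass through nuclear pores, and LC3 has a real nuclear pool, so an even glow there is expected and can be brighter than the cytoplasm. It may fade somewhat on starvation as LC3 moves out.

Carry on counting, using a DAPI or Hoechst mask to exclude the nucleus. Keep that mask tight so you don't lose the puncta that cluster just beside it.

If you count automatically, set the threshold from the cytoplasm or use spot detection against local background, so that bright nuclei don't skew it. Use the same settings across lines and compare cells of similar, moderate brightness, since very high expressers can form aggregates that pass for puncta.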